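Two equally dark bands on a protein blot seem to promise equal activity. For the cystine transporter SLC7A11, that reading misleads: engineered cells tend to import less than cells naturally carrying the same amount. The added transporter probably has to compete for an escort to the cell surface. Making more of something achieves little when its access to the workplace is rationed.

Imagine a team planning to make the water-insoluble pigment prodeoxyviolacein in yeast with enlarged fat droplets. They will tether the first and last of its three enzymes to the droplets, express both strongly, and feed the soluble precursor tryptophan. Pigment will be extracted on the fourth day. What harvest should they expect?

Droplet surface may be rationed much as the escort is. The last enzyme handles the greasiest substrate and profits most from sitting beside oil, but the first could take some of its room. The harvest may therefore fall well short of what the design promises.

Tethered proteins do appear to compete, and a pair can deliver under half as much as the better member alone. Other laboratories see pairs match or slightly beat single fusions, so the team must measure it. They should first tether only the last enzyme, trying it both toward the oil and toward the surrounding cytosol, since direction can change yield. Next comes the first enzyme alone, facing the cytosol where its substrate is. If both help, they can build the pair and grow it beside the best single fusion.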